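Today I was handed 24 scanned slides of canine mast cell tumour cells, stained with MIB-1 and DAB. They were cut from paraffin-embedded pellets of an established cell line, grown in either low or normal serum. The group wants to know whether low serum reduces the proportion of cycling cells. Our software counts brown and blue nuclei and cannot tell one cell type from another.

These pellets come from a cell line, so every nucleus belongs to a tumour cell. In inflamed biopsies I would worry about faintly stained granulocytes inflating the score, and would count strong nuclei per area. Here there are no granulocytes, and that restriction would lose real positives.

I will set one threshold against the negative control, verify the overlays, and calculate 100 × positive nuclei / total nuclei, including pale labelling. Then I will compare serum conditions, using independent cultures as my replicates.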